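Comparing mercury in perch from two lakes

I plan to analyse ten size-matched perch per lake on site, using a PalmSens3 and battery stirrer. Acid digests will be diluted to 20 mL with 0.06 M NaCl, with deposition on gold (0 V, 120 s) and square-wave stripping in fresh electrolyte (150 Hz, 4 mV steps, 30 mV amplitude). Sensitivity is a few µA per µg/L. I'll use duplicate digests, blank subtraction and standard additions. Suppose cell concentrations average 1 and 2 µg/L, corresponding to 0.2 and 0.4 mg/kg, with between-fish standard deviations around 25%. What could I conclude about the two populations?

You could conclude that perch of this size carry more mercury in the second lake, averaging about twice the concentration in the sampled tissue. The difference is 0.2 mg/kg, with a 95% confidence interval of roughly 0.12 to 0.28 mg/kg.

The between-fish standard deviations would be about 0.05 and 0.10 mg/kg. With ten fish per lake, the standard error of the difference is about 0.035 mg/kg, giving a Welch's t of about 5.7 on 13 degrees of freedom and p below 0.001. Average the duplicate digests first, since each fish is one independent observation.

For the portable instrument to compromise this, its current error would have to approach the difference between your signals. At a few µA per µg/L, both the peaks and the gap between them are microamps, while electronic noise and resolution on a suitable range are roughly nanoamps to tens of nanoamps. A benchtop potentiostat would therefore give the same conclusion. Standard additions also cancel any proportional gain error and account for differences in sensitivity between digests, while blank subtraction removes the reagent contribution.

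Size matching means the contrast is not simply the result of catching larger fish in one lake. The measurements don't identify why the lakes differ, but they support reporting a clear, roughly twofold difference in mean mercury for this size class of perch.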